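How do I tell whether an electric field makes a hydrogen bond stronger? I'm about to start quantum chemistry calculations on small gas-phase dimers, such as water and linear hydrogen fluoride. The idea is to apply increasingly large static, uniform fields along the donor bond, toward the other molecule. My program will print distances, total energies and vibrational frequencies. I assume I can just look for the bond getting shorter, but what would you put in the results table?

Put in the energy needed to separate the pair with the field still on. In both of your dimers, that energy climbs once you exceed about 0.5 V/Å, although the hydrogen-bond length is nearly unchanged out to about 2 V/Å. Looking for shortening would lead you to overlook the strengthening.

Start by choosing a series of fields that includes zero and several values above 0.5 V/Å. Wavefunction convergence can give out somewhere around 1.5–2.5 V/Å, so place most points below that.

Next, optimize the dimer at each value. Optimize the separate molecules at each value too, with their dipoles pointing along the field. One workable recipe is CCSD/aug-cc-pVTZ for geometries and harmonic frequencies, then CCSD(T) extrapolated to the complete basis set limit for energies.

Your main column is:

D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F).

A bigger D means tighter binding. The crucial detail is that all three terms have the same F. It is tempting to compute the monomers once without a field and reuse them, but a polar molecule lowers its energy in an aligned field all by itself. You would be calling that hydrogen bonding.

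Then, at zero and at the field you care most about, take each molecule out of the optimized dimer without letting it relax or rotate. Compute its energy in that same field and repeat the subtraction. This gives the interaction energy, which leaves out the deformation and reorientation costs contained in D.

For supporting evidence, find how far the donor X–H frequency drops from its zero-field value. Take away the drop for the isolated molecule, and see whether the rest tracks your energies. The red shift follows binding qualitatively at stronger fields, but near 0.5 V/Å it appears while binding has barely moved.

Finally, compare your two energy trends. If they agree, tabulate D as the strength. If they part ways, tabulate D for overall stability alongside the interaction energy for the contact.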